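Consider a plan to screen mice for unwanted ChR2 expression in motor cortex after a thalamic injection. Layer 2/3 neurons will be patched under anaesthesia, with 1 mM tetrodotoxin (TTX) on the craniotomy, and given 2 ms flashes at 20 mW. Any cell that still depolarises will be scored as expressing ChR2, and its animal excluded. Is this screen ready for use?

The screen argues by elimination: one route is blocked, so any signal must come by the other. Such arguments mislead when the block is trusted outside the conditions in which it was established.

In slices, TTX normally stops evoked release, and 4-aminopyridine is needed to restore it. In vivo, for reasons still unsettled, strong illumination evokes monosynaptic responses in TTX alone, although indirect ones are lost. A cell with no opsin but good thalamic input would therefore fail this screen, and correctly injected mice would be discarded.

The scoring must change. After confirming that current injection evokes no spikes, challenge the surviving response with topical glutamate antagonists, 20 mM NBQX and 30 mM AP5. Look for expressing cortical cell bodies by histology. Where these are absent and the antagonists abolish the response, keep the animal and read survival in TTX as direct thalamic input.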